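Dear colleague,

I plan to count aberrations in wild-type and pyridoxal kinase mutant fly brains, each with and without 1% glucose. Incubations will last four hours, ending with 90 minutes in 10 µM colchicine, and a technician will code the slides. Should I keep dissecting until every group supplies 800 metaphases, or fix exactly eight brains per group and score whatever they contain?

Dear colleague,

Scoring bias would be most people's first thought, but coding takes care of it. What concerns me is that a fixed number of specimens assumes a similar yield from each. If the experimental condition interferes with the step that makes cells scorable, the most interesting group can end up with the thinnest data.

For you, that group is the mutant in glucose. Roughly 40% of its mitotic cells hold on to their spindles despite colchicine, whereas the other three groups lose theirs. Eight brains may therefore give you too few metaphases for a precise estimate.

Take the first option, with eight brains as a minimum, and improve the arrest too. Dissolve tyrosine in warm saline, cool it before adding serum, and use it at 1.7 mM in all four groups throughout. It cuts resistance by about half with no detectable effect on breakage. Pyridoxal phosphate also improves arrest, but suppresses the aberrations you want to count. Stain parallel brains for tubulin, expecting some surviving spindles, and calculate aberrations per 100 metaphases for each brain.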